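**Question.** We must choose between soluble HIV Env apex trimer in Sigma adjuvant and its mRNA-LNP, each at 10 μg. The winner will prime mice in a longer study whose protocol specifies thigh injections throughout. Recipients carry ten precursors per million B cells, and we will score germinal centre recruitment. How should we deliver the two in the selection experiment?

**Best answer.** Unlike candidates tested in one way can be misranked, because that way may suit only one. Pectate lyases, for instance, differ so much in preferred acidity that a common buffer can make a good leaf-softening enzyme look dead. Similarly, your protein barely primes rare precursors intramuscularly, although it works intraperitoneally.

That misleads only if you take the result as a verdict on performance under other conditions. Your winner must work in the thigh, so failure there is a valid reason to reject it.

Give both intramuscularly, 24 hours after transfer and within approved volumes. Collect inguinal nodes on day 13, report donor cells as a percentage of germinal centre B cells, and confirm specificity with antigen and epitope-knockout probes.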